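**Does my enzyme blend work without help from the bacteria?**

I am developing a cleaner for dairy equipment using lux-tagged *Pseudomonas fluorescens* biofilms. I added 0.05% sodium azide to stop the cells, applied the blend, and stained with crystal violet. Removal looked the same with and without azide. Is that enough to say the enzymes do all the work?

**Best answer:** Matching stains can arise either because enzymes digest the matrix unaided or because the bacteria stayed active in both sets of wells. Your dose cannot exclude the second explanation. Established *Salmonella* biofilms in dilute broth can take roughly 6% (w/v) azide for 2 hours to go dark. That estimate is thinly supported and may not transfer to *Pseudomonas*, so measure your own.

Expose grown biofilms to zero and 0.5–10% azide, logging light every 15 minutes overnight. Pick the smallest dose and shortest pretreatment that keep the signal at background for your assay's duration. These quantities can kill you, so weigh in a fume hood and rinse before using acid.

Pretreat, then apply blend or vehicle for 2 and 4 hours, keeping full-strength azide in half the wells and withdrawing it from the rest. Express each blank-corrected stain as a percentage of its matched vehicle. Check that azide alone removes nothing.

Removal while a duplicate plate stays dark supports your claim. Removal that only returns after withdrawal points to bacterial help.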